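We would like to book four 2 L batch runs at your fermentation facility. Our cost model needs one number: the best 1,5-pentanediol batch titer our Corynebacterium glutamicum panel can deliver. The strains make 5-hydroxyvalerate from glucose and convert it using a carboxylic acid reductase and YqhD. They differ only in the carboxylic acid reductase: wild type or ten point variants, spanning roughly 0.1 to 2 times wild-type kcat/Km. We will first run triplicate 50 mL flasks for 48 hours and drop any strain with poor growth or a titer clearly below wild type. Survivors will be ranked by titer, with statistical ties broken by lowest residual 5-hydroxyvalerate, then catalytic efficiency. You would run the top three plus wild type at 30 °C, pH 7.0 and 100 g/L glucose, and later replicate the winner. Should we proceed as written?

The cost model needs the best titer at 100 g/L glucose under pH control, but only three variants will ever experience those conditions. Replicating the winner will confirm its titer without revealing whether a better strain was left behind, so the selection deserves the closest look.

Flask noise is a modest concern, since triplicates should expose large differences. Dropping strains that grow poorly or produce clearly less than wild type is also a reasonable gamble with only four vessels. Background differences are excluded by design, and wild type provides the right reactor reference.

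The tie rules are harder to defend. Triplicates may leave many survivors statistically indistinguishable, particularly if precursor supply, oxygen or drifting pH caps flask production. Lowest residual 5-hydroxyvalerate and highest catalytic efficiency both tend to favor a fast reductase, so all three variant slots could go to essentially the same phenotype. That is safe only if faster reduction remains beneficial in the fermenter, which nothing in the screen measures.

The chemistry gives reason for doubt. The reductase consumes ATP and NADPH to make a reactive aldehyde, and YqhD needs further NADPH to remove it. With more glucose and a larger 5-hydroxyvalerate pool, a fast enzyme could outrun YqhD or drain cofactors, curtailing production. A slower variant that matches wild type in flasks might then keep producing for longer. Low residual acid does not settle this, because it shows neither that the acid became diol nor that the cells would tolerate higher flux. The fast variants may still win, but four runs at wild-type activity or above could look entirely consistent while understating what the panel can deliver. Including a slower enzyme tests this without an extra vessel.

Book the four runs, but change the allocation to wild type, the two top-ranked variants, and the remaining survivor with the lowest catalytic efficiency, ideally well below wild type. Then replicate the winner and report its mean as the best demonstrated titer. Confidence is high that this uses the vessels better, although a reversal of the ranking remains a risk and not a prediction.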